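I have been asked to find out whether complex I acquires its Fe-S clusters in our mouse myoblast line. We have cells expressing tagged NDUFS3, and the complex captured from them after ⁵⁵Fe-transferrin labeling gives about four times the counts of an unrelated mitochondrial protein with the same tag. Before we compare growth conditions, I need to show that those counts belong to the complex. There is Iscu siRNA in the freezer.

The Iscu siRNA is tempting, but it could raise my counts even with real clusters. Depleted cells import extra iron, which probably aggregates in mitochondria and comes down with resin. Instead I will silence the ligating subunits, covering every cluster, which should leave cellular iron alone. After confirming similar lysate ⁵⁵Fe per milligram and blotting for bait and partners, I will look for resin counts per milligram of input to fall toward the tagged control. Labs disagree about this artifact, so I will check lysate and control-resin counts in a small Iscu knockdown.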